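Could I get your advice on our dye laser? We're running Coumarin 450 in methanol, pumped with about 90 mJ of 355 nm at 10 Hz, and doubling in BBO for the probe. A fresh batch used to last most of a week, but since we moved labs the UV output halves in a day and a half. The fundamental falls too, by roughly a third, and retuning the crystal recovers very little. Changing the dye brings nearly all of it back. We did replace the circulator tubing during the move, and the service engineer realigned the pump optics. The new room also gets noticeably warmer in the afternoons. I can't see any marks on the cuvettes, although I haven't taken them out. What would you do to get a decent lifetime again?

I'd suspect the new tubing first. Recovery with fresh dye shows that the solution is deteriorating, and methanol can leach additives from unsuitable tubing, especially flexible PVC. The BBO looks innocent, since doubling is roughly quadratic and two thirds of the fundamental should give about 45% of the UV.

The next candidate is a tighter pump focus or altered oscillator/amplifier split after realignment. Warmth may contribute, but a purely thermal loss would reverse overnight.

1. Record the output with fresh dye, then circulate it for a day and a half with the pump beam blocked, keeping some of the batch in dark glass. Remeasure at the same temperature and pump energy. A drop that the stored dye cures implicates the loop. No drop points toward the pumping, although some contaminants only do harm under UV.
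2. Unless the tubing is the manufacturer's specified material, replace it with PTFE, FEP or PFA. Flush twice with clean methanol, change the filter and refill. Use the old solvent grade and dye lot if possible, in case those changed with the move too.
3. Compare the pump energy, split and beam size at each cuvette with the manual or old records, and ask the engineer to correct any differences. Check for kinks, bubbles and weak flow, and inspect the cuvettes for deposits while they're drained.
4. Hold the dye at about 18 to 20 °C, staying above the dew point, and keep the reservoirs closed and shaded.

If you have separate circulators, change only the amplifier dye next time the output falls. How much comes back tells you which loop to concentrate on. Compare lifetimes in shots, too, in case you're now running longer days.

If the lifetime is still short, reduce the pump energy as far as your signal allows and use a larger reservoir. Coumarins bleach fairly quickly at 355 nm, and twice the volume should last roughly twice as long.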